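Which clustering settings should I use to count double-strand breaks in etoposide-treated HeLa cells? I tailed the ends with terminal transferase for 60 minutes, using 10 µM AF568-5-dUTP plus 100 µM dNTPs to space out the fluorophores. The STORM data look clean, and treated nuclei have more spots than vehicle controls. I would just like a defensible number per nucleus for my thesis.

A spot appears in these images only when the transferase puts at least one dye into the tail it builds on a DNA end. Ordinary nucleotides seem to go in much more quickly than dye-coupled ones, and you supplied ten times more of them. Some of your tails are therefore likely to be entirely dark, and no clustering setting can find those. Spacer-rich mixes suit apoptosis, where ends are abundant and partial labelling is enough.

I would stain again with the balance reversed: 50 µM AF568-5-dUTP, 10 µM dNTPs in total, and 12 hours at 37 °C. Use around 4 µL of kit enzyme in 100 µL of its buffer per coverslip, protected from light and evaporation. Rinse three times with PBS and block for 30 minutes.

I cannot tell you how many spots you will gain, as the evidence is qualitative. For the thesis, show that background-subtracted counts stabilize as you vary time and dNTPs at one etoposide dose, with a low minus-enzyme control. Report them as detected ends until you have checked specificity against Ku or MRE11.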